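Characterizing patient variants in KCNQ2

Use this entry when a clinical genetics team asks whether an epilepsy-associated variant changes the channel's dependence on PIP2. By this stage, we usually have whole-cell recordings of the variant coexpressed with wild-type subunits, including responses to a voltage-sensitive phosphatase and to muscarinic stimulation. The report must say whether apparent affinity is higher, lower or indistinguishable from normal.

1. Withhold a verdict based on depletion. Variants can resist both challenges yet require more PIP2, possibly because lipid exchange is slow.
2. Transfect variant and reference channels with and without PIP5K, which raises PIP2. Match DNA amounts and subunit composition, because composition itself changes the response.
3. Record absolute current density at +40 mV. This matters most, since normalization conceals a resting shortfall.
4. Divide mean density with PIP5K by mean density without it, and bootstrap the difference from wild type. Greater enhancement suggests that resting PIP2 was less adequate.
5. Check surface expression and whether rescue reaches wild-type levels. Flag incomplete rescue, which could also reflect trafficking, coupling or conduction faults.
6. Assign the direction. Low, fully rescued current supports lower apparent affinity even with slow decay. Healthy current, little enhancement and slow decay support higher affinity.
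7. Tabulate decay and recovery half-times as kinetics only, because their ratio can also point the wrong way.
8. Confirm consequential calls with diC8-PIP2 curves in excised patches. The known discordance involves just one residue, and rescue cannot distinguish binding from gating.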